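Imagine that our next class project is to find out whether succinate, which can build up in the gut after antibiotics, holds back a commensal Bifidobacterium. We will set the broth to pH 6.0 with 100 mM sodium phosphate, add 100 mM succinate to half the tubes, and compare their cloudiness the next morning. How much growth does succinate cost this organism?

Notice that every succinate tube also contains concentrated phosphate. We never see the acid acting alone. In one strain of Clostridioides difficile, around this pH, each of these ingredients is harmless separately, while together they remove most of the growth. A buffer-only control looks perfectly healthy. We can't assume that Bifidobacterium follows suit, but our design could not tell us if it did.

So set up four pairs, at 0, 10, 50 and 100 mM phosphate, with succinate in one member of each. Judge each succinate culture against its own partner. Take the pH before and after growth, since bifidobacteria acidify their broth. Make a fifth pair with NaCl in place of the strong buffer, at equal ionic strength.

Why would two harmless ingredients inhibit together? The cause hasn't been determined. Ionic strength is a candidate, but it hasn't been disentangled from sodium, osmotic stress, phosphate itself or differences in actual pH.

We can still choose our medium. If growth is normal and succinate's effect is constant, we keep 100 mM. If the effect shifts at comparable pH, we weaken or replace the buffer and check again.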